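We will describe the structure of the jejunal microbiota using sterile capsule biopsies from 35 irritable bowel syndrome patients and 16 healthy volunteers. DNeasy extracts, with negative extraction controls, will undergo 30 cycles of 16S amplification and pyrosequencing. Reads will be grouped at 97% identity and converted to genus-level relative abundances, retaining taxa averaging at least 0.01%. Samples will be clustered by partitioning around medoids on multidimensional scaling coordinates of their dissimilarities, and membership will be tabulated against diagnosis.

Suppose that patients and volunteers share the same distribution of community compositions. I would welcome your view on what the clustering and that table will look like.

Partitioning around medoids returns as many groups as you request, even from a continuous gradient, and the boundaries can move with the dissimilarity measure. That matters if you name the groups as community types. It cannot systematically create an association with diagnosis, though, because the algorithm never sees the labels, provided you choose the settings before looking at the table.

Jejunal biopsies also carry little bacterial DNA. At roughly 5,000 reads per sample, 0.01% averages half a read, so your filter will admit reagent contaminants. Your extraction controls should reveal the main ones, and they would separate patients from volunteers only if processing batch or bacterial load tracked diagnosis, which nothing here suggests.

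I would expect patients and volunteers to be intermingled on the ordination, with clusters divided along the most variable abundant genera. Each cluster should contain about 69% patients and 31% volunteers. For example, clusters of 32 and 19 would split near 22:10 and 13:6, with chance shifts of two or three people and usually no significant association. Small clusters may look lopsided. Whether the clusters are distinct community types is a separate question, for which you would need good silhouette widths and stability under resampling.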